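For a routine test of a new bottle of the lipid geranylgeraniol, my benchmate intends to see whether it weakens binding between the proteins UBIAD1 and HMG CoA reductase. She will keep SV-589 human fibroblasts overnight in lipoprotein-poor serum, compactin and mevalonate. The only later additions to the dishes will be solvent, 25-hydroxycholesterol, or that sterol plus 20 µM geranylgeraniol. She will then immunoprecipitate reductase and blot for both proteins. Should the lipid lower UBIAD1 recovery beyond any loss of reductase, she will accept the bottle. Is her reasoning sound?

A hurried reading would count any fainter UBIAD1 band as weaker binding. Geranylgeraniol also promotes reductase degradation, so there can be less enzyme on the beads to carry a partner. Her criterion already allows for that by taking the reductase band into account.

A reviewer might also remember that the proteasome inhibitor MG-132 cuts UBIAD1 recovery with reductase in sterol-treated SV-589 cells, while protecting the reductase itself. That problem requires the cells to have been given the drug. Her dishes receive no proteasome inhibitor at any point, so it cannot explain a weak band, and she needs no additional treatment group.

She can carry out the work in the ordinary way:

1. Seed equal numbers of cells, and deplete them of sterols for 16 hours using 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
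2. Apply solvent, 1 µg/ml 25-hydroxycholesterol, or sterol plus 20 µM geranylgeraniol for 45 minutes at 37°C, matching the solvent across dishes.
3. Extract at 4°C for 30 minutes in PBS with 1% digitonin, 5 mM each of EDTA and EGTA, and protease inhibitors.
4. Centrifuge for 10 minutes at 20,000×g and 4°C, and reserve some supernatant as input.
5. Incubate the remainder with reductase antibody or control IgG, then collect and wash the beads.
6. Blot inputs and eluates for both proteins, and measure unsaturated bands above background.

The sterol-only lane supplies the reference for binding. Geranylgeraniol at 10–20 µM inhibits that binding in these cells, so a drop in UBIAD1 that exceeds the drop in reductase is the expected behavior of an active stock. She should run the test as designed and accept the bottle if it meets her criterion.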